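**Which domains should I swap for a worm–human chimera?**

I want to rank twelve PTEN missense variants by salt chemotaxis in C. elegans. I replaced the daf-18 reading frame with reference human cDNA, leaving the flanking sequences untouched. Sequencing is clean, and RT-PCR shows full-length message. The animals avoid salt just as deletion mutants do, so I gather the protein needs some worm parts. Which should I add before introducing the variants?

**Best answer:** Most people would try chimeras next, but human PTEN can substitute at single copy. Between daf-18's own promoter and 3′ UTR, it can be transcribed and still look null, possibly because too little protein is made.

Rebuild in this order: native promoter, GFP::T2A, PTEN with its stop codon, unc-54 3′ UTR, and the selection cassette, left in place. Copy everything, because the contribution of each part is unknown. Assay this strain beside wild type and a matched null, and start your variants once rescue, even if partial, comfortably exceeds plate variation.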